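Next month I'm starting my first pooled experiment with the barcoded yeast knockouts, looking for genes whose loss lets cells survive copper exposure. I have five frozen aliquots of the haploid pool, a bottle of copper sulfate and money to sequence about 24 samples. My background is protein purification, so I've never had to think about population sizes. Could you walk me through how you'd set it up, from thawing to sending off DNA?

I'd compare copper-treated and mock-treated pools, keeping at least 300 cells per strain (about 1.5 million) through every transfer.

1. Use one aliquot to find a copper dose leaving 10 to 20% survival by plating. Fix the medium, pH and exposure time.
2. Recover three aliquots separately in YPD for two generations, keeping one spare.
3. Freeze starting pellets, then split each into mock and three doses around your target, using 100 million cells each.
4. Wash and regrow for about six generations, matched across cultures, to dilute dead-cell DNA.
5. Extract DNA and amplify UP and DOWN tags separately with indexed primers, using about 100 ng template.
6. Purify, pool and request five million reads per sample, confirming primer compatibility beforehand.

That uses 15 samples, leaving nine for repeats.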